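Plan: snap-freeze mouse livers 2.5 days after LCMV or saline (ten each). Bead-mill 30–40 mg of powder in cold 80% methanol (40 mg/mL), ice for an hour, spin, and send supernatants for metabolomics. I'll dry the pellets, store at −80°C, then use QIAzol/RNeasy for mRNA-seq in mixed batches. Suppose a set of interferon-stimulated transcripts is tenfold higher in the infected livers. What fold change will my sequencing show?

Let's ask what QIAzol and RNeasy normally rely on. They expect fresh or frozen tissue in which the RNA is still present, intact and accessible to the lysis reagent. Our material is a dried methanol pellet, so we need those properties to survive.

Could we lose or degrade transcripts during extraction? In cold 80% methanol, long RNA precipitates with protein while small metabolites dissolve. Liver RNases have little activity under those conditions, and dry storage at −80°C keeps them quiet until QIAzol denatures them. To shift our fold change, losses would also have to affect these transcripts differently in infected and saline livers, since a shared loss cancels in the ratio. Turning tenfold into fivefold would require a twofold differential bias, and nothing here suggests one.

Could drying make the RNA inaccessible? An overdried pellet can dissolve slowly, but that mostly costs yield, and 30–40 mg of liver provides far more RNA than we need. We should homogenise directly in QIAzol and check integrity before poly(A) selection.

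We should therefore see roughly tenfold induction, a log2 fold change near 3.3, much as we would from directly extracted frozen liver. Transcripts with very low saline counts will give the least precise estimates.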